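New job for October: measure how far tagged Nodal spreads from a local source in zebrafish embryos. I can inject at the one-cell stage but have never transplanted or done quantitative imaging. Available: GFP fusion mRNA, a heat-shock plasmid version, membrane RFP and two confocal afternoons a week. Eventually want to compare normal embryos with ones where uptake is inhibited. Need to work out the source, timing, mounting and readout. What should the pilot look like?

Make the source by injection, which spares you learning transplantation for the pilot. Inject about 50 pg of membrane RFP mRNA at the one-cell stage, then inject one animal pole blastomere at 64 to 128 cells with Nodal-GFP mRNA and a far-red dextran. Try 5, 15 and 50 pg in about 100 pl, keeping the lowest measurable dose. The heat-shock plasmid gives scattered sources, so save it for when onset timing matters most.

Spend the first week practising injection and mounting. At sphere stage, about four hours at 28.5°C, mount dechorionated embryos in 1% low-melting agarose, animal pole against a glass-bottomed dish. Morning injections will suit your afternoon slots. Image six to eight embryos every 20 minutes for two hours, using a 20x to 40x objective, 2 µm steps and fixed settings. Include RFP-only embryos for background.

Measure GFP along cell outlines against distance from the clone edge, normalise to the first bin, and report the half-maximal distance per embryo. Check activity with phospho-Smad2 staining.

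Once three clutches agree, try dominant-negative dynamin or Rab5, confirming reduced uptake with a tracer. That is when transplantation becomes worth learning, because a normal source in an inhibited host separates uptake from secretion. Switch sooner if injected clones are too dispersed.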